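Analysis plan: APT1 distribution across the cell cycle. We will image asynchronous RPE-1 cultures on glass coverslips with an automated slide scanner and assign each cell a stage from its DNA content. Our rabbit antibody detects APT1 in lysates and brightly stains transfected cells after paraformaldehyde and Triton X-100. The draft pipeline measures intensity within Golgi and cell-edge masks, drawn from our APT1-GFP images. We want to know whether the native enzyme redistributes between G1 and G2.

Routine immunofluorescence can miss endogenous APT1 while detecting the overexpressed protein, probably because the epitope is masked. The scanner could therefore measure only background. Denaturing retrieval reveals mainly mitochondrial APT1, whereas the Golgi and surface pattern appears to come from the fluorescent tag. We will add a TOM20 mask as the primary region.

Coverslips will be fixed (3% paraformaldehyde, 20 minutes, 37°C) and quenched (50 mM ammonium chloride, 10 minutes), with three PBS washes after each. In place of Triton, they will receive 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0, for 30 minutes, followed by 5 minutes submerged at 95°C. After cooling, at least three washes and overnight blocking in 0.5% BSA, each antibody will be applied for 30 minutes and washed off.

Because results vary between laboratories, a pilot will compare retrieval with 5 minutes of 0.1% Triton, each on control and APT1-depleted cells. Scanning will use the treatment whose signal disappears on depletion, provided that cell retention, DNA staining and organelle markers remain adequate.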